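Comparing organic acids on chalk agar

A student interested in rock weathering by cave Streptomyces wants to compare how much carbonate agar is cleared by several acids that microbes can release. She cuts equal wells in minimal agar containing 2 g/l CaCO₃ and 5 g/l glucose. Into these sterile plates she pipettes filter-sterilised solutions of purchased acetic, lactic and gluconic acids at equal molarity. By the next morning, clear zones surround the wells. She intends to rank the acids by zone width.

Glucose in a carbonate plate deserves attention whenever living colonies must produce the clearing. On minimal medium it can suppress dissolution by cave Streptomyces, which is why isolates need testing without sugar before being called negative. These plates, however, contain no cells. The acid is supplied ready-made at a known dose, so there is no microbial response for glucose to alter. The existing plates are suitable, and the ordinary comparison applies.

Confirm that the agar depth and the volume per well were uniform, and read all zones after the same interval. Measure two perpendicular diameters for each zone and average them. Subtract the well diameter and halve the remainder to obtain the width of the cleared ring. Calculate the mean and spread across replicate plates, then rank the acids, leaving unresolved any differences comparable to the scatter.

Report the concentration, volume, medium, temperature and reading time. Zone width reflects diffusion as well as reaction with carbonate, so the ranking describes clearing under these conditions and does not give a weathering rate for cave rock.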